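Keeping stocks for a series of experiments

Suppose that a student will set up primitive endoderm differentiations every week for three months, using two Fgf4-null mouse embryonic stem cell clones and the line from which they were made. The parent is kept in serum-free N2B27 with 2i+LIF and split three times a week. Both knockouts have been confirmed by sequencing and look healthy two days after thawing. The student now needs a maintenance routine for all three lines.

Give the knockouts their own maintenance medium from the beginning: 2i+LIF supplemented with 10% fetal bovine serum, on fibronectin. The concentrations of PD0325901 (1 µM), CHIR99021 (3 µM) and LIF (10 ng/ml) stay the same. The parental stock can continue without serum.

A shared medium seems reasonable because 2i inhibits MEK, through which FGF4 signals. Nevertheless, Fgf4-null cells kept serum-free for long periods can multiply so poorly that weekly experiments become hard to supply. The mechanism is unknown, and two healthy days cannot exclude a later decline.

At least one day before each differentiation, move the required cells into serum-free 2i+LIF so that serum factors do not obscure endogenous signaling. For close comparisons, give a parental control the same serum exposure and withdrawal.

Let counts determine each split. A clone that triples between passages should be diluted no further than 1:3.

This guidance comes from practical observation without reported growth curves. Plot cumulative doublings for every line, and compare sister wells with and without serum before discarding a slow clone.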